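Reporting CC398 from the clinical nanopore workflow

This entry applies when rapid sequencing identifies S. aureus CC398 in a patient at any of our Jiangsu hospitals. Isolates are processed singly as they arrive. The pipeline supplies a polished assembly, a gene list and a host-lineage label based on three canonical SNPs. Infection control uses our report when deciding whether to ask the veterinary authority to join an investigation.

1. Hold any automatic "human" label. It rules out only classic livestock CC398, and a distinct Chinese animal lineage containing pig MRSA receives the same label.
2. Place the assembly in a recombination-masked core-genome tree with Chinese animal, farm worker and patient genomes and international references. This is the decisive step, because an animal clade cannot be recognised without its animal members.
3. Keep methicillin-susceptible references, because they represent most of the regional lineage.
4. Review hosts, SCCmec and genes across the clade, because single genes mislead. Regional animal isolates lack the complete immune evasion cluster (scn, chp, sak) and often carry tet(L), whereas classic livestock isolates usually carry tet(M). Confirm absences in the reads, since assemblies can drop genes.
5. Report classic livestock, regional livestock or human-associated according to supported clade membership. The last requires grouping with human isolates, which normally retain immune evasion genes. Otherwise report "unresolved", so that uncertainty does not default to human.
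6. Request an exposure history for either livestock result, because ancestry alone does not demonstrate contact with animals.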